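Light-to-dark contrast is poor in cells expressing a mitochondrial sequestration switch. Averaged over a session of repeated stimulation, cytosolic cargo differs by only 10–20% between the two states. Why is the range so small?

Most likely, too much cargo is already free in the dark because it outnumbers the mitochondrial anchor. Session averaging may also be hiding a larger response. Assuming a LOVTRAP-type switch, I would consider these causes in order.

1. The anchor is saturated. Excess cargo stays cytosolic whatever the light does. Start at 3:1 to 5:1 anchor to cargo DNA, lowering the cargo to get there, and choose dim cells with crisp mitochondrial labelling.

2. The switch never resets. Wild-type LOV2 recovers over tens of seconds, and slow variants take many minutes. Start with three to five minutes of darkness for wild type, and compare plateaus, leaving out transition frames. Cargo can stay cytosolic even after LOV2 reverts, because the plain TOM20-LOV2 anchor tends to aggregate and may recapture poorly.

3. Your dark state is partly lit. GFP excitation, white transmitted light and room light can all activate LOV2. Image at 561 nm or longer and put a red filter in the transmitted path.

4. The measurement compresses the difference. Subtract background, correct for bleaching and measure a region free of mitochondria, preferably by confocal.

5. Release is incomplete. Try one second of 450 to 490 nm light every five seconds for a minute, raising the power until the response plateaus.

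To tell these apart, rest a fresh dish in darkness for 15 minutes, then record one stimulation and up to 30 minutes of recovery, plotting each cell separately. High cytosolic signal beforehand, worst in bright cells, indicates saturation. A large, reversible response here implicates your timing or averaging, while one that stays elevated suggests failed recapture. A rise before stimulation implicates the imaging light. If mitochondria visibly empty but the number barely moves, fix the measurement. If they stay bright, increase the blue dose, then suspect multimeric cargo holding on through several anchors.

If recapture fails with the plain anchor, try inserting moxBFP, flanked by coiled-coil linkers, between TOM20 and LOV2. Image that tag last, since exciting it activates LOV2, and keep checking each cell, as many may still not recover.

If dark capture remains poor at a good ratio, move the binding tag to the cargo's other end or swap which partner is anchored. Run a tagged mCherry-only cargo alongside, since it shows the range your setup can actually deliver.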